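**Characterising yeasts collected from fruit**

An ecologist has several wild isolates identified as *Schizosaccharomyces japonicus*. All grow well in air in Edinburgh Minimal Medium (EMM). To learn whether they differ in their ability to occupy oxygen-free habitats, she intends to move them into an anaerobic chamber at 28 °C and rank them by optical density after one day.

A specialist would notice that the whole ranking rests on EMM. This species can grow anaerobically without sterol supplements, even at about its aerobic pace in EMM at 37 °C. Reports on that medium conflict, however, and the reason is unresolved. A poor score might therefore say little about an isolate's tolerance of anoxia, while an early rise might merely reflect lipids carried over from air.

Before screening, test a laboratory wild type and a few isolates at 28 °C in EMM and yeast extract with supplements (YES). Take aerobic starters through one anaerobic passage in matching oxygen-purged medium, to the end of exponential phase, then reinoculate and record full curves. Include aerobic flasks, and use *S. pombe* to reveal stray oxygen.

If EMM supports growth only in air while YES also works anaerobically, screen in YES or buffered, supplemented yeast nitrogen base. Both are tested for the species, although new isolates still need checking. Compare the exponential slopes of log optical density, since a single reading mixes lag, rate and plateau.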